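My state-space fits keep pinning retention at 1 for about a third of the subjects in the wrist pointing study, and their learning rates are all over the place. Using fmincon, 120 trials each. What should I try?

Most likely 120 trials can't separate retention from learning rate, especially with one constant perturbation, where they trade off. I'd try these in order:

1. Simulate subjects with your schedule and noise, using retention around 0.95, and refit. If a similar share pin at 1, the design is the limit.
2. Rerun fmincon from 20 to 50 random starts. Better fits mean local minima.
3. Plot the pinned subjects. Baseline bias or drift can mimic perfect retention, so add an offset, ideally with process noise in a Kalman filter likelihood.
4. Fit hierarchically, or fix retention at the group value and fit only learning rate, checking that conclusions survive nearby values.

For future subjects, add 30 to 40 error-clamp or no-feedback trials after learning, so you see decay directly.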